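When lung cells made from stem cells match primary cells poorly in identical cultures, it is easy to blame the stem cell method. Part of the gap comes from the culture itself: the support cells that primary cells need cause the derived cells to lose their identity markers.

Platelet tests carry a similar warning. In rested, citrated blood, a diluent containing calcium gives a stronger response to an activating peptide than plain saline does. Minutes after the draw, the order appears to reverse, for unknown reasons. The cases share a pattern, in which a condition applied equally helps to decide the comparison.

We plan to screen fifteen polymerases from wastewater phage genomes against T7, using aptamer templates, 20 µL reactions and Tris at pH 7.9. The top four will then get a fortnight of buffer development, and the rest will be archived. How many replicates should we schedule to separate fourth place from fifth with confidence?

Replicates would all share a condition chosen for the reference. Wherever candidates differ in their needs, such a condition introduces a bias, and averaging leaves bias intact. Our buffer suits T7 as the support cells suit primary cells, and pH could reorder the enzymes as delay reorders the diluents. We might precisely establish fifth place for the best producer.

Mined phage polymerases can have a narrow optimum around pH 6.5 and give only a half to a sixth of their best output in T7 buffer. Even pH 7.0 can miss most of the gain. Unlike the lung cells' needs, these preferences aren't known beforehand, so settle them before counting replicates.

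1. Start every enzyme in duplicate at pH 6.5 and 7.5, using 40 mM MES and HEPES respectively.
2. Read all samples after dilution into neutral dye buffer.
3. Titrate weak but active enzymes from pH 6 to 9 in half units.
4. Set replicate numbers from the scatter and gaps among contenders, each at its best pH.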